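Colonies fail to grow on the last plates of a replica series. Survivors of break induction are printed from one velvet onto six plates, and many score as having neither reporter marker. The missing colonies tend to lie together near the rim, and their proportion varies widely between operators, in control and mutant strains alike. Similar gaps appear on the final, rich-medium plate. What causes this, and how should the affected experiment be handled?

This is almost certainly failed transfer from the velvet. Cells that had really lost both markers would still grow on rich medium, and real losses would not cluster by position or depend on the operator. Each print removes cells, so the last plates receive the fewest, and contact is usually poorest at the rim because of the agar meniscus, a wrinkled velvet or uneven pressure. A colony that never reached the selective plates then scores as a double loss.

Treat the current frequencies as unreliable in all strains. Align each series with its master, and count a colony as marker negative only if it grew on the final rich plate. Anything missing there is unscored. Simply dropping those colonies gives only a provisional estimate, because small colonies transfer worst and may be enriched for real chromosome loss or rearrangement. Subtracting the control value will not work either, since the error varies between prints.

If the masters survive, patch all apparent marker losses and unscored colonies onto each selective medium and then rich medium, alongside known positive and negative strains. Include the single losses, since a transfer can fail on just one plate. Testing about twenty missing rim colonies will confirm the diagnosis in two or three days, as many should prove to carry a marker. If the masters are gone, repeat the experiment, especially where the conclusion depends on the double loss class.

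For the repeat, aim for 100 to 150 colonies per master, spread away from the edge. Use level plates with dry surfaces, a clean, dry, taut velvet, and light, even pressure right around the rim. Limit each velvet to three or four prints, always ending with rich medium, and have each operator handle both control and mutant strains, ideally blinded. If colony sizes vary greatly, first pick survivors of all sizes into a grid and print from those patches, which transfer much more evenly.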